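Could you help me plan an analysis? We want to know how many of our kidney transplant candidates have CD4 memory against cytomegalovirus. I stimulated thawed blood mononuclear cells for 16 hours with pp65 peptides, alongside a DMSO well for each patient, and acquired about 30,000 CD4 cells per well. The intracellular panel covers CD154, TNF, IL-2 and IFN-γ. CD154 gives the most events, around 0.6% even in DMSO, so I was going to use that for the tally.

Subtracting DMSO and counting positive CD154 remainders could greatly inflate your tally. At your background and cell count, the 95% counting error on the difference is about ±0.12 percentage points, and non-specific activation can add to the remainder. Here is what I would do.

Review each marker's raw DMSO frequency, then make your main gate CD4 cells expressing any of IFN-γ, TNF or IL-2. Keep CD154-only cells as a separate result of unconfirmed specificity.

Analyse positive and total counts from each pair of wells with MIMOSA, a Bayesian mixture model, or use one-sided Fisher's exact tests with Benjamini–Hochberg adjustment. A patient qualifies only with a false discovery rate no higher than 0.01 and a pp65 frequency at least three times DMSO. Some weak responses will be lost. Save any phenotyping for those who qualify.

My concern comes from limited tuberculosis work, with mixed findings elsewhere, so it may not apply to pp65. Run cytomegalovirus-seronegative and seropositive candidates through your exact protocol and see whether each readout distinguishes them.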